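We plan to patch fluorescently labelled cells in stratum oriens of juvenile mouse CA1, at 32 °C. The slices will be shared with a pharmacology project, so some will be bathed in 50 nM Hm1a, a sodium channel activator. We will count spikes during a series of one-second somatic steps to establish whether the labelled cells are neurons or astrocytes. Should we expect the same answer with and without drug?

Best answer. Injecting at the soma goes around a cell's usual input, and so can conceal changes in how that input is handled. This matters when the aim is to detect Hm1a. Step rates may stay flat, probably because dendritic amplification is bypassed, while a fixed synaptic shock set for 50% firing becomes more effective in both oriens interneurons and wild-type pyramidal cells.

Your neurons may well undergo that hidden change, but you are only asking whether each cell can fire action potentials. Healthy neurons will spike under sufficient current in either bath, and astrocytes will spike in neither. Expect the same identification in both conditions, and go ahead with your ordinary steps.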